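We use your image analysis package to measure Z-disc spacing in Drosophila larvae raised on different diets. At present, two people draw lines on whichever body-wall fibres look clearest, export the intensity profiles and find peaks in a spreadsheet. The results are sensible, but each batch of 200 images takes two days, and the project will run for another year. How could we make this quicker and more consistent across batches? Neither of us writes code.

I'd keep drawing the lines by hand for now and automate everything after that. Exporting profiles and finding peaks is the easiest work to eliminate, and a year of batches justifies a day or two of setup.

I can't tell which package or version you have, so check its menus for batch processing or a macro recorder, plus peak detection. If those are missing, Fiji is free and can do the job. Draw each line, press T to add it to the ROI Manager, and save the set for each image. The BAR add-on provides a Find Peaks command without coding. Better still, ask your imaging facility for a short macro that processes a folder of images and saved lines, producing one table with filename, animal, spacing and peak count, plus an overlay of the detected Z-discs.

For consistency, the biggest gain is to stop choosing the clearest fibres, since diet could affect which ones look good. Use the same muscle and segments every time, such as muscle 6 in A3 and A4. Draw three lines per fibre, each about 10 pixels wide and spanning at least ten sarcomeres, away from the attachments. Agree on exclusion rules, hide the diet labels, and split every diet between you. Average per larva, and match developmental stage and record body size, because diet changes growth rate.

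Measure each fibre's full length too, since smaller larvae can have shorter sarcomeres even within an instar. That may not hold in your animals, so first plot spacing against fibre length within each diet. If they rise together, fix a fibre-length window where the diets overlap, such as 400 to 500 µm for third-instar muscle 6. Report both matched and unmatched results, as size may be part of the diet's effect.

Before switching, test the workflow on 20 to 30 images you've already measured, including some poor ones. A minimum peak separation of about 4 to 5 µm is a reasonable start for spacing near 8 µm. Results at half or double the expected value usually mean extra or missed peaks. Once you agree within a few percent, freeze the settings, and both remeasure that reference set every month or two. Check the pixel calibration and skim the overlays for each batch.

If drawing lines remains too slow, ask for Fourier or autocorrelation analysis of a box placed on each fibre. That handles noisy striations well, although it gives average spacing rather than individual sarcomere lengths.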